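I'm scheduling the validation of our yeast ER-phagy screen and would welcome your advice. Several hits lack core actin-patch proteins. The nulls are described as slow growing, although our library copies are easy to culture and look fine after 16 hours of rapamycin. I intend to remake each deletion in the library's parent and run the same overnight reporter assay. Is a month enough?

Allow time to build degrons, because those remakes will probably die overnight, even in the same background. Unexpectedly healthy library stocks have likely picked up suppressors.

Check that inference by comparing old and new strains for temperature sensitivity and survival in rapamycin. Unless the new ones survive, deplete each protein with 250 µM auxin for 90 minutes, verify its loss, and add 200 ng/mL rapamycin. Depleted cells can also die overnight, so score the percentage of Atg11 puncta overlapping Atg40 at zero and three hours, against vehicle and degron-free controls.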